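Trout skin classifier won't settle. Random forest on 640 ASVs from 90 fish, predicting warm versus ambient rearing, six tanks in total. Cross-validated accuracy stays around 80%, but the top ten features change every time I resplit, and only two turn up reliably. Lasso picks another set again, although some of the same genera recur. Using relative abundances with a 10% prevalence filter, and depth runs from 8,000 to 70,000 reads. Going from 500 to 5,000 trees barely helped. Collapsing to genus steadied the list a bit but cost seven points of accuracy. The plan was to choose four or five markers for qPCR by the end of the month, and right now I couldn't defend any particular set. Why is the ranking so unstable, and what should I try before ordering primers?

Most likely, many correlated ASVs carry the same signal, so each split picks different representatives. With 640 features and 90 fish that is expected, and more trees won't fix it. The bigger risk is tank identity: temperature was applied to six tanks, so if you split by fish, that 80% may partly reflect recognising tankmates.

First, hold out whole tanks, with all filtering and selection inside each training fold. If accuracy falls towards chance, delay the primers, because you need more tanks. Also check whether depth tracks treatment, and repeat with centred log ratios and with counts rarefied to 8,000 to expose markers driven by detection.

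If accuracy holds, cluster correlated ASVs, starting around a Spearman correlation of 0.7, which may preserve signal lost at genus level. Run elastic net on a few hundred subsamples and keep clusters selected in roughly 70% or more. From each, choose an abundant, prevalent ASV that differs consistently between warm and ambient tanks, starting with your two reliable ones. Test that whole selection procedure on held-out tanks, and accept two or three markers if they do as well as five.

Before ordering, check that each target can be distinguished from its relatives, since short 16S fragments often can't support specific primers. Include a total 16S assay for normalisation, and treat the panel as provisional until tested in new tanks.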